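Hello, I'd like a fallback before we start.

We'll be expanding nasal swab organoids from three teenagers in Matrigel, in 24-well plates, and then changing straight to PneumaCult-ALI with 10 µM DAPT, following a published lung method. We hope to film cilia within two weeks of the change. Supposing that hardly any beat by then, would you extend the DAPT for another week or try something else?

Before extending it, consider that you're importing a timetable from another tissue. Extra time helps a slow process, but may do little when a physical precondition was never met.

The lung method begins with hollow organoids, whose cilia grow into the central space. Nasal swab organoids can remain mostly solid, and those tend to develop little visible beating, probably because they offer no such space. You could lose another week and then unfairly write off the donors.

So look for lumens first. If they're missing, take fresh cultures about ten days after passage and hollow them out before differentiation. Feed Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and pen/strep on days 0 and 2, leaving out all growth factors and DAPT. On day 4, check that cavities are more numerous and wider, then start complete PneumaCult-ALI with DAPT, refreshed every other day. Dense beating can appear on days 10–14. This hasn't held everywhere, so check it against sister wells switched directly, counting every organoid.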